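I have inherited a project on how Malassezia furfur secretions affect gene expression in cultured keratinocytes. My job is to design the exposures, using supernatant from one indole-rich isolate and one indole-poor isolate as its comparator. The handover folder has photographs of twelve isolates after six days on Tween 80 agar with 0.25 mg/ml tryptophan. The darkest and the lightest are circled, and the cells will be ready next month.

Everything rests on that comparator really being poor in indoles, and the photograph cannot establish it. This agar can leave a good producer nearly colourless at such doses. Strain, carbon source and inorganic sulfur all matter alongside nitrogen. If my comparator makes indoles freely in broth, I could see similar keratinocyte responses and wrongly dismiss the indoles.

So I will choose the pair again. I need peptone-free mDixon, which per litre is 36 g malt extract, 10 g desiccated ox bile, 10 ml Tween 40, 2 ml glycerol and 20 g agar. All twelve go on at 0, 0.1, 0.25 and 0.5 mg/ml tryptophan at 30 °C, with photographs on days 4 and 8. Anything pale gets ten days on a second base of glucose, salts and lipids with sulfate.

My comparator must stay light on both and grow as well as its partner. Since pale cultures can still contain indoles, I will also test supernatants made with and without tryptophan in an aryl hydrocarbon receptor reporter. Then I can schedule the exposures.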